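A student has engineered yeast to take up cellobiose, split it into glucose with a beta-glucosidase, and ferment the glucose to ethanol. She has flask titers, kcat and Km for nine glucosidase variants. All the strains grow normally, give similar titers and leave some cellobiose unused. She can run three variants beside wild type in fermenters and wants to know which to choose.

**1. When would a much slower variant deserve one of these runs?**

It would deserve one if the enzyme made a reactive intermediate, such as an aldehyde. At fermenter flux, that intermediate can form faster than it is cleared and damage the cells. Leftover substrate could then mean too much activity, and a slow variant that looks ordinary in flasks could win.

**2. Does that reasoning apply to this yeast?**

It does not, because the glucosidase releases glucose, which the yeast handles as its ordinary food. There is no toxic intermediate for a slower enzyme to hold down. She can take the unused cellobiose as a reasonable cue to try faster hydrolysis.

**3. How should she fill the vessels?**

She should calculate v = kcat × S/(Km + S) over plausible intracellular cellobiose concentrations S, and compare kcat/Km in case S is low. She should then run the three fastest variants with wild type, follow ethanol, cellobiose and biomass over time, and repeat the best run to confirm any gain.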